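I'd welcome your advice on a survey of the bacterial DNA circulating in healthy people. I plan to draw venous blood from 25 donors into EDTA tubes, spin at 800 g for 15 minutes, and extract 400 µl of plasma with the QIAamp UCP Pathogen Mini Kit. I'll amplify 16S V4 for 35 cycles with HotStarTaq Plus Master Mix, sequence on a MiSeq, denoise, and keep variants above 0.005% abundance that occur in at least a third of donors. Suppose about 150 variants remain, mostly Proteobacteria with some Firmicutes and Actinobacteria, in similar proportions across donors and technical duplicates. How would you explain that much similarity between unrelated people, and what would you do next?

The 16S survey method grew up on material such as soil and stool, where bacterial template overwhelms any DNA introduced during processing. It silently relies on that excess, and healthy plasma lacks it. Your 400 µl probably holds very few bacterial genomes, and 35 cycles will readily amplify traces from tubes, water, columns and polymerase. An ultraclean extraction kit reduces only some of those sources.

Background would have to rival the plasma template to mislead you, and here it could easily exceed it. Proteobacteria with some Firmicutes and Actinobacteria is a typical reagent profile. Shared reagents also explain agreement between both donors and duplicates, whereas a few real molecules should give patchy results. Your prevalence filter makes matters worse by favouring contaminants common to every tube, and the 0.005% threshold will not remove them.

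The likeliest explanation is therefore that much or most of the 150 variants is shared contamination, and I would not report a core blood microbiome. Some real DNA may be present, but these data cannot identify it.

Next, carry several DNA-free water blanks through the same EDTA tubes, extraction and PCR, using the same lots, and sequence them alongside no-template controls even if they show no band. Measure 16S copies by qPCR or digital PCR, add a diluted mock community to establish the detection limit, and repeat a subset with different reagents. Keep only variants that clearly exceed blanks in absolute amount, scale with plasma input and survive the reagent change. Expect few to remain.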